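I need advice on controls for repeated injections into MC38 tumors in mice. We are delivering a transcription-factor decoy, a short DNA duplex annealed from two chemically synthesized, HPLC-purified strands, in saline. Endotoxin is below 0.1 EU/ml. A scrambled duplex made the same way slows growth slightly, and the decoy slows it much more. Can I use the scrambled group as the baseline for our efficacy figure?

Yes, you can. An active control calls for Triton X-114 repurification when the DNA has been isolated from bacteria, because kit-purified plasmid may retain immunostimulants despite a clean endotoxin result. Your strands came off a synthesizer, so there is no bacterial carryover for that step to remove. Proceed with your existing material. Compare decoy and scrambled growth curves using a repeated-measures model, and report that difference as the sequence-dependent effect. Show saline as well, so readers can see the small nonspecific response to duplex DNA.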